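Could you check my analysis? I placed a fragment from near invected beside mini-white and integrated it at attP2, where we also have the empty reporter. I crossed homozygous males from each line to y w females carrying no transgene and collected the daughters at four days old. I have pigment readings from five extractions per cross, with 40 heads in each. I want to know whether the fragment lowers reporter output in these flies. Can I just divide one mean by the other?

Yes, that ratio answers your question.

More work is needed when you compare heterozygotes with homozygotes to measure pairing-sensitive silencing. At some landing sites, mini-white alone gives far more than twice the pigment in homozygotes, so its response to a second copy has to be measured. Your mothers carried no transgene, which means that every daughter has one copy at the same site. No assumption about a second copy enters your comparison.

Subtract the extraction blank, average the readings for each cross, and calculate:

Repression index = empty reporter pigment / test pigment.

A value above 1 indicates repression, and a value below 1 indicates activation. Treat each extraction as one replicate, and give a confidence interval that includes the variation in both lines. Check that the paler samples read clearly above background, since a denominator near zero makes the ratio imprecise.

Report both means with the index, and describe it as the fragment's effect on adult eye reporter output in heterozygous females at attP2.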